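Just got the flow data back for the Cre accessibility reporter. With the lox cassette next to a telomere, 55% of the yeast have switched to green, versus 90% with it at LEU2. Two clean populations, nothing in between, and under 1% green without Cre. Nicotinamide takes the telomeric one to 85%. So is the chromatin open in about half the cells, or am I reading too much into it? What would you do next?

You're reading a little too much into it. Recombination is irreversible and all-or-none, so you'd get two clean populations even if every cell had identical chromatin. The 55% is the fraction that has recombined and expressed GFP so far, which could reflect an open subpopulation or a slower rate in everyone. Your controls do support a Sir2-dependent effect. Assuming one constant rate, -ln(fraction not green) gives 0.8 at the telomere, 2.3 at LEU2 and 1.9 with nicotinamide, so roughly a threefold difference.

First I'd check that the dark cells really are unrecombined, because the telomere could be silencing GFP after excision, and nicotinamide would rescue that too. Sort both populations and PCR across the cassette. Also put an already recombined telomeric strain through the cytometer. If it's uniformly green, your readout is fine. If it isn't, measure excision by qPCR, or shut Cre off and grow in 5 mM nicotinamide for several generations before scoring.

Then run a time course with inducible Cre, such as an estradiol-controlled version, at both loci with and without nicotinamide. Try 0, 0.5, 1, 2, 4 and 8 hours, stopping induction and allowing a few hours for GFP to develop. If Cre has been on for generations, threefold may understate the protection, since silenced chromatin can leak with prolonged exposure to an enzyme. That may not hold for Cre at a telomere, so see whether the gap is wider at the early times. Plot the unrecombined fraction on a log axis. A straight line suggests one population with a lower rate, or states that interconvert quickly. A fast drop followed by a slow tail suggests distinct states, provided LEU2 doesn't show the same tail. If Cre is on a plasmid, keep selection on, since cells that lose it will look protected.

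The most direct test of a stable closed state is to sort the dark cells and promptly give them a second, identical pulse. If about the same fraction switches as in the first round, you're seeing chance. If far fewer switch, while dark LEU2 cells still respond, you have a protected subpopulation. Include sir3Δ as well, since nicotinamide also inhibits the other sirtuins.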